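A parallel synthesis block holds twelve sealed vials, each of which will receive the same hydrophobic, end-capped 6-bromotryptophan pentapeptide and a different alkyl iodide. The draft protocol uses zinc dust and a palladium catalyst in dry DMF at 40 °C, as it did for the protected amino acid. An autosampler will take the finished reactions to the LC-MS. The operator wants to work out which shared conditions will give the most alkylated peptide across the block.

Each vial's peptide ends up alkylated, unchanged or debrominated. Efficient Negishi coupling needs dissolved peptide, and hydrophobic pentapeptides that dissolve poorly in DMF tend to stall and lose bromine. One solvent choice could therefore spoil all twelve vials. DMSO dissolves such peptides and permits coupling, but neat DMSO performs less well than DMF-rich mixtures, possibly because it coordinates the metals. It follows that DMSO should be the minority solvent. Check dissolution at working concentration and, if it is poor in DMF, use anhydrous 3:2 DMF/DMSO. These ratios have had little testing, so compare 3:1 before filling the block.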